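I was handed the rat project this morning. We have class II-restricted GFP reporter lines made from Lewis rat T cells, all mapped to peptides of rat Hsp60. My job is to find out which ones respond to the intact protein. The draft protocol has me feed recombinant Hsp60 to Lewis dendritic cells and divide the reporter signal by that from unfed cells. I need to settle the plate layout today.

GFP will reflect whatever peptide is displayed, whether it came from my tube or from the dendritic cells' own Hsp60. A self-reactive line could therefore light up unfed and fail my ratio. I don't know how likely that is, so I'll test it. I'll put class II blocker or isotype, at 10 µg/mL, on unfed cells as well as fed ones, and repeat everything with monocytes. If unfed isotype minus unfed blocked clearly exceeds replicate noise, I'll keep the line and judge fed minus unfed on the monocytes, which may be quieter. Naming Hsp60 as the source would take a knockdown.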